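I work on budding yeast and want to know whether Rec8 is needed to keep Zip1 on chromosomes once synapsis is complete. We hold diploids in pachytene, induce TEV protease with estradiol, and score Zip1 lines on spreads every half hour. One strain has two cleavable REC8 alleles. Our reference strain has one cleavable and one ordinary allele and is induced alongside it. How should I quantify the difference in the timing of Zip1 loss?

Measure each strain against a matching diploid that lacks the protease, giving estradiol to all four cultures. Compare the fraction of nuclei retaining Zip1 lines at each time, and treat the induced heterozygote as a partial-loss condition.

Its axes contain cleavable Rec8, and cutting those molecules may destabilize them even with ordinary Rec8 alongside. In fly oocytes, a reference like this can mask about half the effect. Findings elsewhere are inconsistent, so use the heterozygote's protease-free partner to learn whether yeast behaves that way.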